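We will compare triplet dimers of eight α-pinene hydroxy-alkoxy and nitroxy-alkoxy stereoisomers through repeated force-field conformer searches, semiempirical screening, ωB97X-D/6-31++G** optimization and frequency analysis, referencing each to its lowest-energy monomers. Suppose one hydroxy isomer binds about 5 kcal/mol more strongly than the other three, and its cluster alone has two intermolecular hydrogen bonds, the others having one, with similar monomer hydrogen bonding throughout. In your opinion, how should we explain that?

Let's draw two hydroxy-alkoxy radicals side by side. Each has one OH donor, with the hydroxyl and radical oxygens available as acceptors. The pinane skeleton holds these groups in nearly fixed directions, so stereochemistry decides whether both donors can reach a partner without the methyl groups and bridge colliding. An OH···O bond is worth roughly 3–6 kcal/mol, which puts our gap within reach of one extra bond and some accompanying change in packing.

We should first ask whether the gap comes from the reference. If three isomers had to break an internal hydrogen bond to dimerize and the fourth did not, we could get several kcal/mol from the monomers alone. But their monomer hydrogen bonding is similar, and each is referenced to its own lowest conformer, so little of the gap should arise there.

Could we have missed doubly bonded dimers for the other three? Force fields describe alkoxy radicals imperfectly, but they generally find OH···O contacts readily, and these rigid molecules have few torsions to explore. Repeated searches would have to miss the same obvious motif for three isomers, which is unlikely. Building that motif by hand for each and reoptimizing is a cheap confirmation. Basis set superposition error also favours tighter contacts, but much of it cancels between stereoisomers, leaving a difference of roughly 1 kcal/mol or less.

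We should therefore explain the stronger binding as a stereochemical effect: this isomer orients its groups so that the pair can form two intermolecular hydrogen bonds with little strain, whereas the others manage one. The second bond probably accounts for most of the 5 kcal/mol, with dispersion and deformation making up the balance. We can show the H···O distances, angles and OH stretching red shifts in support, and report free energies too, since the tighter dimer may give back some of its advantage in entropy.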